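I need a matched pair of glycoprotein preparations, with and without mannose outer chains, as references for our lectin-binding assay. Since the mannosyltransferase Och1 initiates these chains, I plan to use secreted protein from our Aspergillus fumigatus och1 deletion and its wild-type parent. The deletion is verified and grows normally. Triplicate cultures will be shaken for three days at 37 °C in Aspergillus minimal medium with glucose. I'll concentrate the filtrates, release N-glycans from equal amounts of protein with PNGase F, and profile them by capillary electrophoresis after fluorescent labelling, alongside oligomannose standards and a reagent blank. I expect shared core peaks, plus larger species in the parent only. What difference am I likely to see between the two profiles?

My trace will show glycans that were on secreted protein, were released by PNGase F and took up the label. For larger peaks to appear only in the parent, it has to put Och1-dependent outer chains on those proteins under these conditions. The verified deletion tells me the gene is gone from the mutant, but says nothing about what the parent makes.

My expectation really comes from yeasts such as Saccharomyces and Candida, where Och1 adds an α-1,6-mannose that other enzymes extend into a long mannan. Does that carry over? Aspergillus hyphae mainly secrete proteins bearing modest oligomannose glycans, roughly Man5 to Man9, sometimes with a few extra hexoses, including galactofuranose. A. fumigatus does make long mannan, but its cell-wall galactomannan backbone is built by other transferases and is no evidence of N-linked outer chains. Three days of shaking in glucose minimal medium will give me vegetative mycelium, so any role for Och1 in conidia or under stress would barely be sampled. Normal growth of the mutant fits with Och1 doing little here, though it doesn't prove it.

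Could I see larger peaks anyway? Galactofuranose or short mannose additions could put species beyond my standards, but those need not depend on Och1, so I'd expect them in both strains. Free wall oligosaccharides surviving concentration could also be labelled, and the reagent blank wouldn't reveal them. A late peak alone therefore wouldn't identify an outer chain.

Could I miss real chains? Each glycan carries one label regardless of length, so rare, heterogeneous chains could disappear into the baseline. Matching traces wouldn't prove complete absence. However, if a substantial share were extended, I'd expect a late ladder or hump in the parent, or altered core proportions in the mutant. A share too small to produce either would make a poor positive reference.

I'm therefore most likely to see essentially the same profile twice, with shared oligomannose peaks and no parent-only series of large glycans. I wouldn't count on these strains for my reference pair. I'll instead use secreted protein from a Saccharomyces cerevisiae och1 deletion and its parent, where outer chains are abundant, and confirm the contrast with the profiling already planned.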